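Good forecasts might persuade you that a model of gut bacteria has the right growth rates. It need not. Fitting proportions holds total abundance constant, and when the total varies greatly, growth estimates can go astray while forecasts stay useful. They possibly compensate for the variation left out. Agreement with data does not vouch for a number obtained by assuming another.

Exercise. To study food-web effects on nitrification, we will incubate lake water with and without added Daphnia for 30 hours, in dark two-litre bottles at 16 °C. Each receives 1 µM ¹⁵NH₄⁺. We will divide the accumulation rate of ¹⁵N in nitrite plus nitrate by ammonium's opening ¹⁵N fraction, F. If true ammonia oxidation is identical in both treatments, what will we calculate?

Solution. A changeable quantity has again been declared constant, so its changes will be assigned elsewhere. F matches total abundance, and oxidation matches growth. The direction comes from biology: Daphnia excrete mostly unlabelled ammonium, so F should fall faster in their bottles.

Apparent rate ≈ true rate × (time-averaged F / initial F).

If that ratio were 0.80 in controls and 0.70 with animals, we would calculate a 12.5% decrease, and might conclude that nitrifiers were being eaten.

Such a difference cannot establish altered oxidation, since replicates would share the error and time courses would stay nearly straight. Measure F about four times, including zero, and divide by its time average in each treatment. Alternatively, estimate oxidation from isotope dilution in parallel ¹⁵NO₂⁻ bottles with matched additions. Report suppression only if it survives one of these checks.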